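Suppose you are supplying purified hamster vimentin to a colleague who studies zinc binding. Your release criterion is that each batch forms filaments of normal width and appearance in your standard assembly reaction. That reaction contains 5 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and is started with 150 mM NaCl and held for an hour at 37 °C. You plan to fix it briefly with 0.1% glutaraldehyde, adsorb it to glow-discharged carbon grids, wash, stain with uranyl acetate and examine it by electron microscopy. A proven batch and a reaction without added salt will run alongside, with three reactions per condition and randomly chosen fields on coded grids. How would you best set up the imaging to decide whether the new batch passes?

The images need to distinguish long, smooth filaments roughly 10 nm wide from short precursors, irregular ribbons and aggregates. Negative staining does that well. At 5 µM, vimentin is about 0.27 mg/mL, and an hour in 150 mM NaCl at 37 °C should give a competent batch ample opportunity to elongate. The charge screening that drives assembly can also make filaments stick together and obscure their outlines, but heavy bundling is mainly a problem with multivalent cations. With this much monovalent salt, I expect plenty of separate filaments. My colleague's zinc is not in this reaction.

Could preparing the grids change the verdict? Washing at low ionic strength can unravel vimentin filaments, which is why fixing them first is useful. Glutaraldehyde can itself link proteins into clumps, but brief exposure at 0.1% is mild, and PIPES has no primary amine to consume it. The DTT is about a hundredfold less concentrated than the fixative. If fixation or the acidic stain produced structures on its own, the reaction without salt would reveal them.

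Adsorption and drying can flatten filaments, and stain depth affects their apparent edges. I would therefore judge width against the proven batch prepared alongside, since both experience the same distortions. That batch also tells me whether a poor grid reflects the protein or the day's preparation. Random fields on coded grids prevent me from selecting attractive filaments, and three reactions show how much the assembly varies. None of these concerns gives me a reason to alter the method, and I am confident it will catch a meaningful assembly defect, although very small width differences could escape it.

I would image as planned, recording the random fields at low magnification for overall appearance and at one calibrated higher magnification for width, and comparing results reaction by reaction. If the controls behave and the new batch matches the proven one within the variation among reactions, I would release it.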